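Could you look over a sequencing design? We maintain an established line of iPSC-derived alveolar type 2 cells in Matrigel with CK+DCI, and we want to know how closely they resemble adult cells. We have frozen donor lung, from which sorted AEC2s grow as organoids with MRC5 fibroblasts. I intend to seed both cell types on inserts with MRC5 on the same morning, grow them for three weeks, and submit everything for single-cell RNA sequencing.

Keep fibroblasts out of your iAEC2 benchmark. Primary cells need MRC5 in this medium, but within a week those feeders lower SFTPC and NKX2-1 in iAEC2s and push some into a KRT17-positive, KRT5-negative transitional state. Your design would understate the resemblance. Three weeks is also too long, since iAEC2s reach confluence about three times sooner and gain KRT8 and KRT17 with time.

Count backward from a shared capture day:

1. At day −21, seed 5,000 unpassaged primary AEC2s with 50,000 MRC5 per insert.
2. At day −7, plate iAEC2s alone in Matrigel droplets at 400 cells/µL. Include feeder-free inserts of 10,000 cells to control for format.
3. Feed CK+DCI every other day, aiming for similar confluence.
4. At day 0, add uncultured AEC2s from the same donors. Sort live cells, selecting EPCAM-positive cells from cocultures, without an SFTPC reporter gate.

Report that feeders and duration differ alongside cell origin. The fibroblast evidence rests on one iPSC line, so check SFTPC and KRT17 after a week with and without MRC5, and adjust dates to your growth rates.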